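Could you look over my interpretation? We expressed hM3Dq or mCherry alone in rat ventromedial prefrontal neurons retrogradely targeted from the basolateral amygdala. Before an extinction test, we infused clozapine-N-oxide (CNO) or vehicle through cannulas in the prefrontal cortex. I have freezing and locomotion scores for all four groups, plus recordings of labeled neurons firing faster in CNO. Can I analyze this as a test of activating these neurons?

Faster firing arises because hM3Dq engages Gq signaling, which makes cell bodies more excitable. Trouble can come when CNO is applied to axon terminals, where hM3Dq may suppress evoked transmission. Findings there differ among labs, so check the direction in slices if you ever infuse the amygdala.

Your cannulas sit at the cell bodies, however, so go ahead. Test the receptor-by-drug interaction on freezing, and examine locomotion the same way. Describe the manipulation as activation of amygdala-projecting neurons, whose collaterals may also contribute.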